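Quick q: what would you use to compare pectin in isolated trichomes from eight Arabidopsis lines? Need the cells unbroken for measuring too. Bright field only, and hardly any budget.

I'd use ruthenium red. It's cheap, turns pectin pink to red in bright field, and stains unbroken trichomes, so you can measure size and branching in the same images.

Release the trichomes by gently stirring leaves in PBS with 50 mM EDTA at about pH 7.5, without beads. Start with 30 minutes and keep the time identical across lines, since chelators extract some pectin. Collect on fine nylon mesh and wash well in water. Stain for 30 minutes in fresh 0.02% ruthenium red with 0.01% Tween 20. Rinse and mount in water, supporting the coverslip on strips of tape to spare the branches. Pilot this on wild type to check that the colour is even and not too dark to measure.

Photograph about 30 trichomes from each of three independent preparations per line, with wild type in every batch and fixed lighting, exposure and white balance. In Fiji, which is free, convert the green channel to optical density against a blank field and measure the same region of each cell, such as mid-stalk. Use the preparations as your replicates.

The result is semiquantitative, because ruthenium red favours unesterified pectin and thicker walls look darker. Treating a parallel aliquot with 0.1 M sodium carbonate for 30 to 60 minutes removes methyl esters, so a difference that disappears probably reflects esterification.

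If you can't buy anything, 0.05% toluidine blue will do for a rough screen, though it's less specific. Give stirred trichomes about an hour in it and check that staining has levelled off in every line. Undamaged walls probably admit this dye slowly, so a short stain can make a fragile line look falsely pectin-rich. If you can borrow a spectrophotometer, confirm interesting lines with a meta-hydroxybiphenyl uronic acid assay on spare trichomes.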